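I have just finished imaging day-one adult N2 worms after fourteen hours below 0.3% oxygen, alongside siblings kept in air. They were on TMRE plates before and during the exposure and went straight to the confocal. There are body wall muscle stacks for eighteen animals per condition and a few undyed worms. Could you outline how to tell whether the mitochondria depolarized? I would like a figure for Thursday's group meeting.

Plan on two panels, one for mitochondrial intensity with puncta excluded and one for the puncta themselves. Even N2 forms mitochondrial protein aggregates under these conditions. TMRE labels them, so a whole-cell average could stay level while potential falls.

Subtract the undyed worms' background from unsaturated, focused slices, and mask the mitochondria loosely enough to retain faint ones. Tune a spot detector for size, roundness and local contrast against blinded annotations, then run it identically on both conditions. Grow its detections by about one resolution width and discard those pixels.

For the first panel, plot each animal's remaining median, normalized to the same-day air siblings. For the second, plot puncta per field and state the area fraction discarded.

The size of this bias is not established, so also try the analysis without exclusion and with neighboring settings. Check that control overlays lose little area. Before publishing, use an aggregate reporter to make sure you are not removing polarized fragments, and verify that FCCP collapses the retained signal, noting whether puncta remain.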